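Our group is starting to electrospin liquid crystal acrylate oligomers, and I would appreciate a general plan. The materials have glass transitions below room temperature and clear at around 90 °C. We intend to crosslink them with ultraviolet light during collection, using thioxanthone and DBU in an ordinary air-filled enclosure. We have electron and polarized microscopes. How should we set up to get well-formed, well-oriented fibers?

Build the process around making the fibers gel quickly, beginning with a collector surface near 50 °C. You might expect a cool surface to protect them, but only crosslinks can fix material this soft. Anything undercured fuses, loses orientation or dissolves on washing. Warming seems to help the cure more than it helps the flow.

1. Measure each uncured oligomer's clearing point and stay below it. Heat the drum with an infrared lamp, leaving the chamber near 26 °C.
2. Begin near 0.3 g/mL in chloroform, with 8–16% thioxanthone and 12–20% DBU by oligomer mass.
3. Apply 365 nm light at 0.4 W/cm², with a surface speed near 8 m/s.
4. Repeat with the heater off, and wash both mats in dichloromethane.
5. Use both microscopes, since shape and alignment can fail independently. Treat fusion or faint birefringence as possible undercuring before you try cooling.

Keep that unheated control. The benefit is known only qualitatively in one chemistry, faster drying may contribute, and the best temperature has not been established.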